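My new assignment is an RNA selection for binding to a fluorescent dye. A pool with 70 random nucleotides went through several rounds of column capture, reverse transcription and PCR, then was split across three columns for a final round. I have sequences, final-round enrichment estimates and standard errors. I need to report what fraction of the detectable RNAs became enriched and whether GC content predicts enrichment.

These reads descend from repeatedly copied molecules, and copying errors surround each founder with near twins. Those can exceed read thresholds on all three columns, so one founder might contribute a fifth of my sequences and masquerade as abundant independent evidence.

Unrelated RNAs mismatch at about three quarters of their random positions, making relatives conspicuous. I'll form single-linkage families by edit distance, choose a cutoff on the plateau where membership holds steady, and retain each family's most precise measurement. Those representatives will supply my enriched fraction, its interval and the GC regression.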